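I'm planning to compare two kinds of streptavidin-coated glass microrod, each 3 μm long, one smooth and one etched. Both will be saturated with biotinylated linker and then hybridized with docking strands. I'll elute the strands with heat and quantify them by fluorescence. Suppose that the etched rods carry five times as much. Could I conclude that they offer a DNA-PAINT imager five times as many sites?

Best answer. Your assay takes molecules off a filled surface to count them, whereas your claim is about what a probe can reach while they're still on it. A total includes any that are buried or hemmed in, and the usable share needn't be the same on two surfaces, so it may not cancel in a ratio.

Elution could overstate the imager's targets on both rods. If etching mostly adds cramped space, you would also overstate its benefit, and might choose the worse material. You could conclude only that more DNA comes off.

The reason for caution is that 1 μm streptavidin beads, assembled as yours will be, can show hundreds of DNA-PAINT sites despite room for about 300,000 oligos. The evidence is from one product, and crowding remains a guess, so neither rod's behaviour can be assumed.

Count binding events on both, covering each whole rod with inclined illumination and an astigmatic lens. Begin with 500 pM imager for 30 minutes, and reduce the concentration if spots overlap. Join consecutive localizations into single events. Then simulate the kinetics for different site numbers and invert the result for each rod. Counts should hold at a second imager concentration. Compare those two distributions, reporting them as accessible sites at the assumed origami on-rate.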